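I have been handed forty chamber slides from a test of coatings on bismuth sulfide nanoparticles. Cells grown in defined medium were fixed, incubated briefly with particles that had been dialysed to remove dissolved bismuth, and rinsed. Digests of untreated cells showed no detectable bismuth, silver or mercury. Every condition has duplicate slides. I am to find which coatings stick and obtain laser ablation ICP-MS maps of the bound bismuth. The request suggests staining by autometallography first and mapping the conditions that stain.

My first question is whether an unstained slide could still give a bismuth map. That can happen in autopsy tissue, where metal has arrived by unknown routes and been metabolised for years. The stain develops only reactive inorganic deposits, while ablation measures all forms, so selecting by stain discards some real positives.

Here the bismuth was supplied as its sulfide, which is just what the stain develops. Dissolved bismuth was removed, and the cells were already fixed, so they could not metabolise the particles. There is no plausible pool of unstainable metal. The comparison comes down to sensitivity, and the stain is the more sensitive test. I will follow the request.

1. I will stain one slide from each pair, putting a known positive and particle-free cells in every run. A spot of each particle stock will serve as the routine positive for its coating.
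2. I will keep development time constant and repeat any run in which a positive stays pale or the untreated cells develop grains.
3. I will score coded slides, recording the percentage of cells with at least ten grains and noting any weaker staining above background.
4. I will send the undeveloped duplicates of the stained conditions for ablation, along with an untreated blank. We will record bismuth-209, plus phosphorus to locate the cells.
5. I will set thresholds from the blank and cell-free areas, and accept signal that follows the cells.
6. I will report unstained conditions as having no detected binding, without mapping them. If a condition stains but maps blank, I will read that as binding below the ablation limit.

I can attribute grains above background to the bismuth particles, because nothing else that seeds them was added or found in the cells. A cyanide step to remove silver would answer no open question. I will book the instrument once the slides are scored.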